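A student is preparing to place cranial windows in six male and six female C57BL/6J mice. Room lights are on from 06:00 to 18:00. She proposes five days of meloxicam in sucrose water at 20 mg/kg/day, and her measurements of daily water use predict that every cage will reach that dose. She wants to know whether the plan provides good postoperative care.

1. If drinking stops at 06:00, how much drug remains at 13:00?

With a 2.3-hour half-life, 0.5^(7 ÷ 2.3) gives about 12%.

2. Why does reaching the daily dose not ensure coverage?

Mice drink chiefly overnight, so daytime concentrations drop beneath the estimated therapeutic range. Whether pain returns is uncertain and needs afternoon assessment.

3. Should she increase the dose?

No. Her planned course already risks intestinal damage and serious illness, especially in females. She should ask her veterinarian for another route or drug, such as carprofen, and confirm its efficacy.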